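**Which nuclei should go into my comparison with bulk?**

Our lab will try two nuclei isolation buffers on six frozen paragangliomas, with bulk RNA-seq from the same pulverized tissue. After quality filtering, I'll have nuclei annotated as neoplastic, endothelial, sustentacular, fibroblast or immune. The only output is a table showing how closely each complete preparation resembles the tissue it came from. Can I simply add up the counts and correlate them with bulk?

Most people would start by summing all the nuclei that pass quality control, and that is right for your table.

The choice of nuclei becomes an issue when such sums are used to assign bulk-defined subtypes. Normal nuclei sometimes move a paraganglioma's profile away from its bulk sample on the reference map. Outcomes aren't uniform across labs, so people doing that job compare all-nuclei and neoplastic-only versions.

Your output, however, describes the complete preparation. Endothelial, sustentacular, fibroblast and immune nuclei are part of what each buffer recovers. If a buffer yields too many or too few of them, you want that to count toward its score, and removing them would hide it.

For each tumor and buffer, sum raw counts per gene across all retained nuclei. Convert the sums and the bulk counts to counts per million, keep one common set of expressed genes, and calculate the Spearman correlation for each pair. Report the two buffers side by side for each of the six tumors.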